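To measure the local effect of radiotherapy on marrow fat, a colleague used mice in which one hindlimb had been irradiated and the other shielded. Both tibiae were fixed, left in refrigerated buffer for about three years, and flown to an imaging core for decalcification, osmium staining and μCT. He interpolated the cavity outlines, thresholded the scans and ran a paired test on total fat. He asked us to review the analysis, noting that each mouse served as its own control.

These bones went through years of storage and a flight before they were scanned. Such tibiae can rupture at the proximal shaft and shed marrow, although the evidence is too thin to blame either exposure. Pairing offers no protection, because one leg can rupture while its partner holds. A leaking irradiated tibia could cancel a real gain in total fat and still look excellent distally.

He should set aside the interpolated outlines, which may run straight across a breach. Blind to side, he should inspect every bone in cross-section with the decalcified wall visible, recording rupture wherever a split coincides with missing or extruded marrow. Low signal by itself is insufficient.

He should then list ruptures by side and sex and, within those categories, compare regional fat in ruptured and intact bones. Leakage predicts lower proximal and total values with little distal difference.

The paired proximal and total tests should use mice with two intact tibiae. Other pairs can contribute undamaged distal measurements if the comparison supports it. He should display ruptured bones separately and report the number of pairs per region.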